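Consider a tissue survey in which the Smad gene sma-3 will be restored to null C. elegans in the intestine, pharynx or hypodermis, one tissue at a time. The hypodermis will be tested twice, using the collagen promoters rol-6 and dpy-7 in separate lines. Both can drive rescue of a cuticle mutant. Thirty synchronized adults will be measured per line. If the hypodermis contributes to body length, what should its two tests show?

The two tests draw their tools from a single family. Related tools tend to share weaknesses, so their agreement can be much less informative than it appears. Both of these promoters are geared to cuticle production, and both may leave a signaling protein in short supply for part of each larval stage, although that account has yet to be tested.

Both sets of lines can in fact remain as short as their siblings even though the hypodermis contributes. Beside a partial rescue from the pharynx, this would look like a replicated exclusion of the tissue. The outcome is not assured, because the record across laboratories is mixed: the case against rol-6 is firmer, and dpy-7 sometimes rescues.

The survey needs two changes. Its leading hypodermal driver should be elt-3, which is not a collagen promoter and can restore part of the missing length. Comparing it with the other two and with the native promoter, all on the same cassette, will check whether that advantage holds locally. The survey should also include mixtures, which require only co-injection. Prepare several lines expressing sma-3 from myo-2 plus marg-1, covering pharyngeal muscle and marginal cells, and several more that also contain the unsuccessful hypodermal construct. Measure once all animals are laying, around 120 hours at 20°C, and treat a consistently greater gain in the second set as evidence that the hypodermis contributes.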